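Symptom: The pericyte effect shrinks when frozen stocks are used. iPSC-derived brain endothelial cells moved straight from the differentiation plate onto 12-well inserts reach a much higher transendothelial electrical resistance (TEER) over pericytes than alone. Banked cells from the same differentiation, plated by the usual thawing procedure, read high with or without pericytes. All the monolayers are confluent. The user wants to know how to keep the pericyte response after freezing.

Most people would first add more pericytes or abandon the frozen stocks. Compare the seeding media instead. Thawing procedures often include ROCK inhibitor, which fresh cells also need to attach and spread well. Without it, monoculture TEER can fall by about half. Pericytes restore that loss, so the fresh cells' response may be recovery from plating stress.

To fix this, seed fresh and thawed cells alike in endothelial medium with 10 µM Y-27632. After 24 hours, replace the medium in both compartments without the drug, and only then place the inserts over pericytes.

To confirm the cause, split one fresh suspension four ways, with and without inhibitor, each with and without pericytes. Follow duplicate filters daily for a week in at least three differentiations. If pericytes only lift untreated cells to about the treated monoculture level, report rescue. A gain above a high, stable treated control supports enhancement. Evidence across donor lines is thin, so this check is worth running. Confluence and junction staining cannot replace it, because weakened monolayers can look normal.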